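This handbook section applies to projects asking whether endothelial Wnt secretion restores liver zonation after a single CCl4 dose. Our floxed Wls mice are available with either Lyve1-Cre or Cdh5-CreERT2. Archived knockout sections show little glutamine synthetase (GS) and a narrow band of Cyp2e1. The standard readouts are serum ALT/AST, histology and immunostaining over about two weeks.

Give CCl4 before deleting Wls, and verify comparable injury before scoring repair.

1. Choose Cdh5-CreERT2 and withhold tamoxifen until after dosing. Mice that already lack endothelial Wls can remain apparently uninjured despite their Cyp2e1 band, making them uninformative about repair.
2. Follow day 0 CCl4 with three consecutive daily tamoxifen doses. Put Cre-only controls on the same schedule so that treatment effects are shared.
3. Include both genotypes without CCl4, because deletion alone lowers GS and Cyp2e1.
4. Require similar ALT/AST elevations on day 2, backed by histology and perivenous F4/80 infiltrates on days 3–5. Unequal starting damage confounds every later comparison.
5. Map GS, Cyp2e1 and E-cadherin near days 5, 7 and 15. Count perivenous E-cadherin as a defect only if it persists, since it spreads briefly during normal healing.
6. Measure injury afresh in every new genotype. Other zonation mutants can be partly protected or fully susceptible.
7. Before reporting protection in our colony, run a pilot with an earlier bleed. Existing evidence is thin and cannot exclude slight or short-lived damage.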